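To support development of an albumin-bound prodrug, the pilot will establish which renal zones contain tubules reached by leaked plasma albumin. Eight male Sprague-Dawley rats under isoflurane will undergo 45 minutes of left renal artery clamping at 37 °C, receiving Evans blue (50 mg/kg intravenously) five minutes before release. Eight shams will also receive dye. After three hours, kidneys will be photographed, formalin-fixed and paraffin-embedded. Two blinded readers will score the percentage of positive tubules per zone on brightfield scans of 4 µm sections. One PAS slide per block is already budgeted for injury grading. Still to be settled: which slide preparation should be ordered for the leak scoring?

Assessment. The preparation must make leaked albumin visible within individual tubules on a brightfield scan. Evans blue binds albumin tightly and will be circulating when the clamp is released, so delivery is unlikely to be limiting, and the injured kidneys should look blue in the photographs. This suggests ordering unstained or lightly counterstained sections, since haematoxylin or PAS would obscure a pale blue signal.

However, the colour of a whole kidney comes from light passing through millimetres of tissue, whereas a 4 µm section offers a path hundreds of times shorter. The dye is also water-soluble and not covalently attached, so some can be lost during fixation and processing. Dense casts might retain a tint, but tubules containing modest amounts of albumin would probably appear blank. Scoring would then risk mapping casts while missing much of the exposure, whatever the counterstain.

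Evans blue fluorescence in frozen sections would be much more sensitive, but would require different tissue handling and imaging. Albumin itself, by contrast, is cross-linked in place by formalin and can be detected in the planned paraffin blocks with an amplified chromogenic signal. It is also the carrier relevant to the prodrug.

Staining the protein does lose the timing supplied by the injection, and healthy proximal tubules normally reabsorb some filtered albumin. The eight shams provide that baseline for each zone. Plasma remaining in capillaries will stain too, particularly in the congested outer medulla, but vessels can be distinguished from tubules with a nuclear counterstain and the matching PAS slide.

The order should therefore be anti-rat albumin immunohistochemistry, using polymer peroxidase detection, DAB and light haematoxylin, with Evans blue retained for gross photography. Before the full batch is stained, one sham and one injured block should be used to set the antibody dilution and define luminal or cytoplasmic positivity above baseline. Confidence is high that this will identify the exposed zones more reliably than residual dye colour.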